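A psychologist would naturally assume that people who search less successfully once a demonstration is hidden have forgotten some of it. Yet a minority remember every location and, for reasons unknown, copy even the unrewarded choices. The group mean turns their distinctive behaviour into an apparent general lapse.

A formulator can likewise trust a steady average particle size while a drug suspension grows needles, probably at the expense of dissolving fine crystals. Light scattering reports the prevailing small particles and can miss sparse large ones. In each case, the overall number misrepresents a distinct minority.

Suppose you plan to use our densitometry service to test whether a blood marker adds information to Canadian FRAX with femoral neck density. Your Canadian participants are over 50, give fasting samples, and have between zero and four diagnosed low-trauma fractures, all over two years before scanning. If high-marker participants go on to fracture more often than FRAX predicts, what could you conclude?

Your baseline compresses a varied history into one category, and such compression leaves a subgroup's excess unaccounted for. The prior-fracture input acts as the average, while participants with vertebral or multiple fractures are the copiers or needles. FRAX underpredicts their risk. If your marker is higher in them, it could look informative merely by identifying people whom a short interview would find. Whether it is higher needs checking.

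Unlike needles, these participants can be found in your existing records. Plot the marker by fracture history, excluding skull, neck, hand, ankle and foot fractures. Then multiply major osteoporotic fracture probability by 1.3, once, for a clinical vertebral fracture or at least two fractures. Multiply hip probability by 1.7 for at least two, and leave a lone hip fracture as calculated. A marker that adds something beyond history should still predict fractures against this corrected baseline, within history groups.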